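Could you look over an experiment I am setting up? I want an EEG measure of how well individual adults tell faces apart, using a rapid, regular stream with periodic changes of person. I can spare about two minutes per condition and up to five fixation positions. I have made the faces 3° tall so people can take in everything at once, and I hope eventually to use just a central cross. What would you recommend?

Enlarge the faces before anything else. At 3°, you lose much of the identity response without any evident freedom from fixation effects. Expect only about a seventh of adults to show it at all five positions, and a central cross to miss about half.

1. Set face height to at least 0.117 times viewing distance. That gives about 6.7°, beyond which detection barely improves.
2. Test both eyes separately, the nose, the mouth and just below the nasion. For your single-cross version, the last is a fair compromise, although its superiority is unproven.
3. Sum the identity-change harmonics, omitting multiples of the image rate, and pool occipitotemporal electrodes. Require z > 1.64 against about 20 surrounding bins, without the adjacent and two most extreme ones.
4. Use the image-rate response only to verify synchronization, since undersized faces produce it too.
5. Allow for roughly 15% missing significance with one cross. Try other positions before judging their ability, and record again to check any apparent favorite.

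Pilot this yourself, especially if your participants are not young adults.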